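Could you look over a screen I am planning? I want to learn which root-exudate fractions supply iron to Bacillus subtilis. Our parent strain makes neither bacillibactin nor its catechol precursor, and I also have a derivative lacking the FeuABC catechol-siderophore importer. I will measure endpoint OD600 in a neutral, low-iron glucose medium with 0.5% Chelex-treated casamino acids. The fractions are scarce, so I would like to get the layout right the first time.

Such screens normally treat wells without a fraction as ligand-free, but yours may not be. Casamino acids can supply catechol-like iron carriers, which Chelex cannot be trusted to remove. In siderophore-null staphylococci, these can sustain a parent while its uptake mutant fails. Whether FeuABC recognizes them is something to test before spending your fractions.

Inoculate washed cells of both strains into four media: base alone, base with casamino acids, and each of those with 20 µM FeCl₃. Suspect a carrier if the hydrolysate favors the parent and iron evens things out, then confirm by complementation. If iron leaves the gap open, look for a different defect.

Screen in the base alone if it gives enough iron-replete growth. Otherwise, add the minimum of filter-sterilized purified amino acids and validate again. Cover any auxotrophy throughout, including tryptophan for strain 168.

Start once both strains grow poorly unaided, both respond to iron, and bacillibactin rescues only the parent. Score each fraction as blank-corrected OD with it minus that without it. Credit FeuABC when the gain drops in the mutant and comes back with complementation.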